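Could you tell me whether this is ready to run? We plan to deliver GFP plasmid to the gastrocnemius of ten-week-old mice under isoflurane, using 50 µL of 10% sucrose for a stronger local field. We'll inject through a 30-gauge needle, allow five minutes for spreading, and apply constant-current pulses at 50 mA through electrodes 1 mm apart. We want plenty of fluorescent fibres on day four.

Your plan counts on a disturbance lasting through an interval in which nobody measures it. Tissue clears and replaces things continually, so a change can come and go unseen. Immunologists meet this when a dye meant for lung macrophages briefly appears in other cells during an allergic response. Checks at the start and finish miss the episode.

For you, the passing event is the fall in conductance, which is what raises the field at fixed current. Your pulses would arrive after it, and you might blame the plasmid for dim fibres.

The drop shrinks by about 40% within a minute and disappears by five, probably because ions diffuse in while the bolus disperses. Waiting just a minute costs about half the expression, so remove the spreading step. Measure baseline conductance, arm the stimulator with room for twice the baseline voltage, then inject and pulse at once, ideally through needle-mounted electrodes. Confirm that delivered current divided by voltage is below baseline.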